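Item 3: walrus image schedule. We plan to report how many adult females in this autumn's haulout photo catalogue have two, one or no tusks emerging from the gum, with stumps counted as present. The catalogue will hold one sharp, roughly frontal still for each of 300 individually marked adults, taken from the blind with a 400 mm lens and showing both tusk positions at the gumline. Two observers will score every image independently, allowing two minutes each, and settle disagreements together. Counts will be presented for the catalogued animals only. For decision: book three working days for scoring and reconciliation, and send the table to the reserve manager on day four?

Three hundred images at two minutes each come to ten hours per observer. Working in parallel, the two can finish in two days at five scoring hours a day, leaving the third for reconciliation and the table. Even if they disagreed on a fifth of the images and spent three minutes on each, that would add only three hours, and so much disagreement would be surprising for this simple a score.

What could slow them down is deciding whether a tusk is absent, broken or merely hidden. Your definition removes most of that difficulty. A stump counts as present, and a tusk broken below the gum counts as not emerging, so nobody has to infer what happened to it. Sharp, roughly frontal stills showing both positions at the gumline exclude the cases where the lip, whiskers or a neighbouring animal conceal the answer. Modest differences in head angle or distance would matter for measuring length, but have little bearing on presence. The occasional very short stump may prompt discussion, which is what the third day allows for.

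Double counting is a natural worry at a crowded haulout, but these animals are individually marked and each contributes one image. The marked, photographable females might differ from the herd as a whole, for instance if tuskless animals tend to lie at its edges. That would matter for a population estimate, whereas you are reporting counts for the catalogued animals only. Similarly, a tusk lost after the photograph was taken would not make the table wrong as a record of this autumn's catalogue.

That leaves ordinary slips of attention or data entry, and independent scoring of every image should expose nearly all of those as disagreements. The images suit the question, the claim stays within what they show, and the hours fit with room to spare. Book the three working days and send the table to the reserve manager on day four.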